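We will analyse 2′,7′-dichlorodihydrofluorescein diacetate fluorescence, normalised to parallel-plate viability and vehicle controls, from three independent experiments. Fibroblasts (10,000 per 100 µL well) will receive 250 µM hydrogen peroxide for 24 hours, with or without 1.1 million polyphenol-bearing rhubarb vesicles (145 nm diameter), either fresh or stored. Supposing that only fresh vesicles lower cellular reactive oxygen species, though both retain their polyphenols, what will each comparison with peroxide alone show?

This assay is most straightforward for cultured cells given a colourless treatment that leaves the probe and the applied oxidant alone. Rhubarb vesicles don't automatically qualify, because polyphenols can consume or generate peroxide in medium, and rhubarb pigments can absorb or fluoresce. Since both preparations retain their polyphenols, stored vesicles might lower the signal without doing anything in the cells.

The dose tells us how much that matters. A 145 nm sphere holds about 1.6 × 10⁻¹⁸ litres, so 1.1 million total roughly 2 picolitres. Even with a generous 100 mM polyphenol content, that is about 0.2 picomoles, or 2 nM across the well, against 25 nanomoles of peroxide. Direct scavenging falls short by roughly a hundred thousandfold. That amount is also too small for appreciable absorption of light or direct reduction of a viability reagent. Free polyphenols carried over from the extract would have to vastly exceed the vesicle cargo to change this, which is unlikely in a washed preparation.

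The method also relies on comparable numbers of living cells loading and retaining the probe. Peroxide at 250 µM can kill some fibroblasts, making an injured well look deceptively dim. Your viability normalisation addresses most of this, provided the parallel plate gets the same washes. Much of the added peroxide will be gone well before 24 hours, so you will mainly be reading the cells' continuing oxidative stress.

On your supposition, fresh vesicles plus peroxide should give lower normalised fluorescence than peroxide alone, moving towards the vehicle level without necessarily reaching it. Stored vesicles plus peroxide should stay elevated, about level with peroxide alone. Compare fresh with stored directly to establish the loss of activity. That pattern would show that retaining polyphenols is not sufficient for protection, although it would not identify whether storage impaired delivery or some other component.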